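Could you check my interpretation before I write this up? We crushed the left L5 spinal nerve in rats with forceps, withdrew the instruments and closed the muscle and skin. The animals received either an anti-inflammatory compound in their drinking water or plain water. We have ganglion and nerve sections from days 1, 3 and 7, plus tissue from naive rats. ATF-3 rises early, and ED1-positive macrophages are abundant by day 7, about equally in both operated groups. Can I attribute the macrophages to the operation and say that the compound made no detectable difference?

Yes, that reading fits your design.

It would be doubtful if both groups had received their treatment on an implanted carrier. A buffer-soaked collagen sponge can recruit macrophages to nearby ganglia and nerves, probably without touching them. Raised ATF-3 would not settle the cause in that case, because surgery alone can induce it just as strongly with less macrophage accumulation. You would need an additional group operated on without the implant.

Your compound went into the drinking water, and you left nothing beside the nerve. Your plain-water rats therefore already represent surgery alone, and you can proceed with the ordinary analysis.

1. Code the slides, then count ED1-positive cells per tissue area in the ganglion and nerve separately. Sample the nerve at a consistent distance from the crush. Average the sections so that each rat contributes one value per tissue.

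2. Estimate the effect of the operation as the plain-water mean minus the naive mean at each time point. This is the comparison that supports your attribution. It covers the exposure and crush together.

3. Estimate the drug effect as the compound mean minus the plain-water mean. Give its confidence interval, because similar averages in small groups can conceal a useful effect.

4. Repeat both comparisons for the percentage of neurons with ATF-3-positive nuclei, and report this as a separate outcome.

5. Plot both markers across days 1, 3 and 7. An early injury signal followed by macrophage accumulation is expected after a crush.

6. Before describing the cells as harmful, check their timing against pain behavior and inflammatory gene expression. Macrophages also clear debris and support repair.

If the estimates agree with your impression, you can write: "Nerve crush surgery increased ATF-3 expression and macrophage density, with no detectable effect of the compound at this dose."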